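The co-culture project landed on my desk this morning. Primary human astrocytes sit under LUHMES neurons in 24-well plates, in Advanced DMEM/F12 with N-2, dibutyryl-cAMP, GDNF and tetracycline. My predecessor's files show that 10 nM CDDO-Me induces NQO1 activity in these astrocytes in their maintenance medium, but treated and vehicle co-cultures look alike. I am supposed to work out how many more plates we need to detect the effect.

The Advanced DMEM/F12 catches my eye. That medium can raise astrocytic Nrf2 activity even without neurons, cAMP or GDNF, so my vehicle wells may already be at the ceiling. More plates would still give about 1-fold.

Before removing supplements, I will give astrocytes alone vehicle or CDDO-Me for 30 hours in maintenance medium, our medium and Neurobasal/B-27. I want a medium where vehicle NQO1 stays near the maintenance value and induction survives. Neurobasal's support comes only from astrocytes alone, so I must confirm differentiation and induction in co-culture before counting plates.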